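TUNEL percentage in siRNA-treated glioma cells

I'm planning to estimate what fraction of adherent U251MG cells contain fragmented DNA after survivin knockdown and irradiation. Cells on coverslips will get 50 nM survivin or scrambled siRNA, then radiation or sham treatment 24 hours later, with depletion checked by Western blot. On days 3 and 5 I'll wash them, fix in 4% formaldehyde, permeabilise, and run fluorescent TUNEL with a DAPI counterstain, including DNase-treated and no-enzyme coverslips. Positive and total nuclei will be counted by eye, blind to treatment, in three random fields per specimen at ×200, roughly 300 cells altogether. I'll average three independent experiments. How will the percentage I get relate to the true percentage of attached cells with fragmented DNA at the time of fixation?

Your target is the attached population at fixation, which is what the coverslips sample. Cells that have already floated away would matter for total cell death, but they fall outside your question. Washing may remove a few loosely attached dying cells as well, so keep it gentle and fix promptly.

Scoring by eye could make the result depend on the counter. To distort it seriously, though, a sizeable share of nuclei would have to be borderline. Apoptotic fragmentation usually gives bright nuclear labelling, and your DNase and no-enzyme coverslips anchor both ends of the scale. The direct breaks from irradiation are mostly repaired by day 3 and are far too sparse to give comparable staining. I would expect counters to differ by roughly a few percentage points, and blinding keeps that from favouring a treatment. It is comparable to your sampling error, since 300 cells at 20% positive gives a standard error of a little over two points per specimen, somewhat more if the fields are patchy.

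The other thing to consider is that survivin depletion and radiation produce multinucleated cells and micronuclei, so nuclei and cells will not always correspond. This would matter if you counted every fragment separately, but such clusters are generally recognisable at ×200. Score each cluster belonging to one cell once, checking the outline by phase contrast when needed, and the remaining error should be small.

Your percentage should therefore be a reasonable estimate of the true percentage of attached cells with fragmented DNA on each day, probably within several points and without a large systematic bias. You can go ahead as planned and report it as the percentage of TUNEL-positive adherent cells on days 3 and 5.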